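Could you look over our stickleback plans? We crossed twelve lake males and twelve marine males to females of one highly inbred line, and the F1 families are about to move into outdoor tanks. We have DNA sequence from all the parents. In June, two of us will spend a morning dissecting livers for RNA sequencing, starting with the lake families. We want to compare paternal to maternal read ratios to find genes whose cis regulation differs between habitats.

Alternate lake and marine fish all morning, with each dissector handling both. A ratio removes only influences that scale both alleles equally, and one allele may respond more strongly to warming water or time of day. An hour or two outdoors can shift as many genes as ancestry does, or more. If all the lake fish go first, the comparison is confounded and needs a new collection.

House the families in adjacent lake and marine tanks within randomised blocks. Log the order, time, dissector and tank for every fish.

Phase the parental SNPs, remove reads that map differently when their alleles are swapped, and count each assignable read once per gene. Pool counts from siblings taken together, then fit each gene with precision weights:

log2(paternal/maternal) = habitat + block + dissector + order within dissector.

With only 24 families, keep the order term linear or quadratic. The size of the drift in fish liver is uncertain, so report how many genes follow order beside how many follow habitat, and compare habitat estimates with and without adjustment.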